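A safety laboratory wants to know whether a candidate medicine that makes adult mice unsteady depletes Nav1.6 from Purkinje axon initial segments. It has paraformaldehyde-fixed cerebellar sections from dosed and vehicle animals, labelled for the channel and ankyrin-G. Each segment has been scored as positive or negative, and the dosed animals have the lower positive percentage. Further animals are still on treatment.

Most people would begin by testing the difference between the percentages. Consider, though, how a positive score arises. A segment must contain the channel, with probability p, and then stain visibly, with probability d. Ignoring false positives, the expected positive fraction is p × d. The ratio between groups is therefore the true ratio multiplied by the ratio of detection probabilities.

Paraformaldehyde, probably by masking epitopes, and weak antibodies can lower d, and need not lower it equally in both groups. Neither parallel handling nor blinding makes it cancel. An apparent deficit can thus disappear entirely when detection improves, and even "partial depletion" is premature.

It follows that d must be brought close to one. Perfuse new animals with PBS followed by 3% glyoxal, 0.75% acetic acid and 20% ethanol at pH 5.0, and postfix overnight in the same solution. Cryoprotect in 10% and then 30% sucrose, overnight each, freeze in OCT, and cut 20 µm sections. After rehydration, block for two hours or more in 0.1 M phosphate buffer containing 10% goat serum and 0.3% Triton X-100. In that buffer, apply anti-Kv1.2 and an anti-Nav1.6 selected and titrated on controls, overnight at room temperature. Wash three times for ten minutes, apply secondaries for two hours, repeat the washes, and mount.

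The denominator needs an unambiguous landmark. Ankyrin-G is abundant in the granule layer, whereas Kv1.2 picks out the pinceau wrapping each Purkinje initial segment. Confirm that both groups retain pinceaux, then compute 100 × channel-positive segments / Kv1.2-identified segments per animal.

Since p is nearly one in controls, their score estimates d. A clear shortfall calls for better staining, while Nav1.2 should remain undetectable. Glyoxal's benefit apart from the antibody's is unknown, which you can check by changing the fixative alone. Finally, p describes only presence, so equal fractions leave amounts open, and function requires recording.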